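Endothelin-1, a powerful trigger of enlargement signalling, can leave heart cells grown from human stem cells no larger than before. Their marker transcripts rise sharply, but their area doesn't follow, possibly because they are flat and immature. Anyone measuring only outlines would think that nothing had happened.

I've also been reading about Theileria, which lives in white blood cells and keeps them dividing. Some compounds thin out the parasites without slowing the host, perhaps because a reduced population is enough. A host viability screen rejects those compounds.

What connects these is that the signal needs the real effect plus a further response, which can fail separately.

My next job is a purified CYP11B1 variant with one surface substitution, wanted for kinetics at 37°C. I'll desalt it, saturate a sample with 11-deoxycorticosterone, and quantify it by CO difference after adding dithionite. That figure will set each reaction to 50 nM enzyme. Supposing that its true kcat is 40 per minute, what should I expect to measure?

My further response is reduction of the heme. A folded molecule that stays ferric binds no CO, and escapes notice like a stimulated cell of unchanged size. Wild-type CYP11B1 reduces only partly with dithionite, even when full of substrate, so I suspect that the variant will too. I would then add more than 50 nM and overestimate kcat. Detecting half would give 80 per minute, though the actual fraction is unknown.

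I'll therefore read a ferric aliquot with 400 µM steroid, check that the spin shift is complete, and calculate with ε393 = 96 mM⁻¹ cm⁻¹.

For the CO aliquot I'll swap substrate for 5 mM Cymal-5, keeping it out of the kinetics. It permits full conversion of wild type, but evidence for variants is thin. If absolute spectra show leftover ferric enzyme near 392 nm, or inactive P420 growing at 420 nm, I'll set up the reactions from the 393 nm value.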